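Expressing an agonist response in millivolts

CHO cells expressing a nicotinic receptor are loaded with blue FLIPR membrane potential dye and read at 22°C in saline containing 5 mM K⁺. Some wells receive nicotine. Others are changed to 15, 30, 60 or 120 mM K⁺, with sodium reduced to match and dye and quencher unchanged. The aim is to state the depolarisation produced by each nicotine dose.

Subtract background, then divide each plateau by its baseline to obtain F/F0. For the four potassium steps, fit ln(F/F0) = a − z ln(K/5 mM) and confirm linearity. Here z is the dye's apparent charge. Nicotine responses follow from ΔV = (25.4 mV/|z|) × ln(F/F0).

This Nernst treatment can match voltage clamp to about 10%, although direct validation is sparse. It holds only if K⁺ controls the potential during the steps, and both CHO and HEK cells can fall far short of the predicted depolarisation. Always compare z with −0.7 before converting.

A magnitude of 0.6–0.7 is as expected. One well below 0.6 may reflect such a shortfall, with responses overstated by a factor of two or more. That calibration requires electrical verification, ideally by perforated-patch clamp with simultaneous fluorescence.

A magnitude of 1 or above points to understated responses. This can arise when step voltages come from the Goldman-Hodgkin-Katz equation with assumed permeabilities, because excessive Na⁺ and Cl⁻ terms narrow the voltage span. Reserve that equation for cells whose permeabilities have been measured.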